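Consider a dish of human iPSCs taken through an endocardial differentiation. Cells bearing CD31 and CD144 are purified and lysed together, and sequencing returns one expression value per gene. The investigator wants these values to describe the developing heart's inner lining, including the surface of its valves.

Every collected cell contributes RNA, and vascular cells carry both markers too. With vascular share f, a gene reads approximately (1 − f)E + fV, for endocardial level E and vascular level V. The error is therefore f(V − E). Shrinking it means lowering f while retaining valve cells. CLDN5 marks vascular cells, so exclude it. LEPR spans chamber and valve endocardium, so require it; requiring NPR3 would keep only chamber cells. Hence, sort live CD144+ LEPR+ CLDN5− cells using antibodies to extracellular epitopes. Validation remains limited, so confirm separation by qPCR.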